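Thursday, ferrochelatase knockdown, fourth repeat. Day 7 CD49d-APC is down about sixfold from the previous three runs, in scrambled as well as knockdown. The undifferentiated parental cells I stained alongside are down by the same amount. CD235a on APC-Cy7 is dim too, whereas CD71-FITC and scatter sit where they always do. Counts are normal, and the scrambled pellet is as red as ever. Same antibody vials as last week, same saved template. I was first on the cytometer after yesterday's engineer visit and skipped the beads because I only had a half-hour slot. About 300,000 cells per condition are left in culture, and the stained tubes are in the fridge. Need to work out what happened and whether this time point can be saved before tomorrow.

Most likely the red laser's delay, alignment or power changed during the service. Both red-excited dyes are dim, even in parentals, while the blue laser signals and cultures are normal. Altered detector voltages or filters come next.

I'll run QC beads today and compare with the last pre-service report. If the delay is off, I'll have it recalibrated, then check voltages and filters. Persistently dim or broad peaks mean calling the engineer back.

The time point should be recoverable. I'll keep the tubes cold and dark and rerun them today once beads pass, or on another cytometer, with fresh compensation and parentals as the reference. Failing that, I'll stain 100,000 cells per condition, fix briefly in 1% paraformaldehyde and wash for tomorrow, treating compensation controls identically because APC-Cy7 can degrade.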